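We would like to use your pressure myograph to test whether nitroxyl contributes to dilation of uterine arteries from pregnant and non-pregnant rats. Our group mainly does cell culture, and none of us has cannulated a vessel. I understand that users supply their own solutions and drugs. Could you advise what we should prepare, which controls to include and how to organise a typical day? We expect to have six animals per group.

Cannulation will be your main hurdle, so allow two or three weeks of practice on spare tissue. Then plan on one rat and two or three segments daily, alternating groups and standardising gestational day, oestrous stage and artery branch.

Bring fresh Krebs with 26 µM EDTA, calcium-free Krebs with 2 mM EGTA, phenylephrine, acetylcholine and the inhibitors below. Without EDTA, the cysteine test may miss nitroxyl. Your positive control is Angeli's salt, made fresh in ice-cold 10 mM NaOH, with DEA/NO as the NO comparator.

1. Allow two hours to dissect in cold Krebs and cannulate. Avoid bubbles and side branches, which damage endothelium and cause leaks, respectively.
2. Equilibrate for 45 minutes at 60 mmHg, 37°C and pH 7.4, rejecting leaking or unresponsive vessels.
3. Constrict by 40 to 50% with phenylephrine and add acetylcholine from 1 nM to 10 µM, with 10 µM indomethacin throughout.
4. Wash and repeat at matched tone with fresh, neutral L-cysteine (3 mM) for nitroxyl or carboxy-PTIO (200 µM) for NO, then both. Use separate segments for each order and a time control, ending that one with L-NAME (100 µM).
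5. Finish in calcium-free Krebs to obtain passive diameter for calculating percentage dilation.

Check scavenger selectivity against both donors during training. Confirm that cysteine inhibits Angeli's salt in both pregnant and non-pregnant arteries, since success in one group does not validate the other. Extra inhibition (a rightward shift or lower maximum) by cysteine on top of carboxy-PTIO supports nitroxyl without proving it, although six animals per group will reveal only large differences.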